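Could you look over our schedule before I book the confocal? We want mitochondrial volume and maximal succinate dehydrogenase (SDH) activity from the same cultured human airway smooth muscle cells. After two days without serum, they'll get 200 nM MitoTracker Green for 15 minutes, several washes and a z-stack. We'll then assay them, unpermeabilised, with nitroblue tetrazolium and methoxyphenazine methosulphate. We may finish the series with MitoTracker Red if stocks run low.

Book a day later and change the label to matrix-targeted GFP. Your Green loading lowers maximal SDH activity in these cells, and neither the washes nor the electron carrier prevents that. GFP causes no detectable change.

1. Before the 48 hours without serum, incubate with CellLight Mitochondria-GFP for 24 hours at 37 °C, using the manufacturer's dose in growth medium, and wash with PBS. Allow for only about 60% labelling.
2. Take 0.5 µm slices through evenly labelled cells. Deconvolve, threshold and calculate volume density as mitochondrial volume over cell volume.
3. Add 80 mM succinate, 1.5 mM nitroblue tetrazolium, 1 mM methoxyphenazine methosulphate, 0.75 mM azide and 5 mM EDTA in 0.1 M phosphate buffer (pH 7.4, 22 °C). Run a control without succinate.
4. Read calibrated optical density outside the nucleus at 570 nm every 15 seconds, fitting the linear first eight minutes or so.
5. Divide the slope per minute by 26,478 M⁻¹ cm⁻¹, by a fixed optical slice thickness in centimetres, and by volume density.

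Drop the Red fallback, which gives lower densities than GFP, and buy enough GFP reagent for the entire series.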